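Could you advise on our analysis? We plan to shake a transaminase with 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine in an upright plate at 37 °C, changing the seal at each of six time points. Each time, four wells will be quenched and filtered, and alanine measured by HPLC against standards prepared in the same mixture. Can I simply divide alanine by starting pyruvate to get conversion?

You have a reaction that drops a solid, and a seal that keeps being discarded. That combination causes trouble when the solid is itself the signal, because suspensions give unreliable absorbances and deposits vanish with the old seal. People who quantify this donor's red precipitate therefore shake the plate inverted and read the transparent layer through one permanent film.

Your measurement doesn't depend on that solid. Alanine stays dissolved and passes through the filter, so neither cloudiness in the well nor red material on a used seal enters the result.

Keep the plate upright and change seals as planned. Convert each peak area to concentration, allow for dilution by the quench, and calculate conversion as 100 times alanine divided by the initial 1 mM pyruvate. Report the mean and standard deviation of the four wells at each time.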